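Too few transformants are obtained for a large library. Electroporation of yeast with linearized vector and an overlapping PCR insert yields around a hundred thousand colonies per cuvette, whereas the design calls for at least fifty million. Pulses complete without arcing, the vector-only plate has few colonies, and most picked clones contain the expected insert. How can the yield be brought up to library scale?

The likeliest limit is cell competence, followed by too little DNA. Your low background and correct inserts show that recombination works, so I'd switch to lithium acetate and DTT conditioning with microgram amounts of DNA, which commonly gives ten million or more transformants per cuvette.

Grow 100 mL in YPD from an OD600 of 0.3 to about 1.6, since cells nearing stationary phase transform poorly. Wash twice in ice-cold water and once in cold 1 M sorbitol with 1 mM calcium chloride. Shake for 30 minutes at 30°C in 20 mL of 0.1 M lithium acetate with 10 mM fresh DTT. Wash again in the cold sorbitol buffer, resuspend to about 1 mL and use immediately.

Mix 400 µL of cells with 4 µg of vector and 12 µg of insert, desalted and in under about 20 µL. Pulse in a chilled 2 mm cuvette at 2.5 kV, 25 µF and 200 ohms, expecting roughly 3 to 4.5 ms. Immediately add 8 mL of equal parts YPD and 1 M sorbitol, and recover for an hour at 30°C. Plate serial dilutions on selective medium to count transformants, and put the rest into at least 250 mL of selective medium per cuvette.

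Alongside that, pulse one aliquot with intact plasmid and plate cells on YPD before and after pulsing. Poor plasmid yield with good survival points to growth phase or conditioning, while survival of only a few percent calls for a lower voltage and faster recovery. If the plasmid transforms well but the library doesn't, extend the overlaps to 40 to 50 bp and remake the DNA without UV exposure, which can badly damage gel-purified fragments.

Scale up only once a single cuvette gives around ten million, then pool five to ten. If fifty million is your number of distinct variants, you need about 150 million transformants for 95% coverage, so prepare enough DNA for fifteen cuvettes.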